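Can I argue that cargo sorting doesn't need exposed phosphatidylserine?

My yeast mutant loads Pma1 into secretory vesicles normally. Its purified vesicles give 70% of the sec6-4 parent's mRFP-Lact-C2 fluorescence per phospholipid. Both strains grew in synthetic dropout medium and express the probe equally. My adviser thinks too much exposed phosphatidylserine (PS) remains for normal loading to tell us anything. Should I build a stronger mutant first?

Dividing mutant by parent is the usual comparison, but it understates PS loss because both readings include a PS-independent signal. Equal probe expression cannot cancel something added to both. In synthetic medium, that signal may be around two-thirds of the parent's, which would leave your mutant with only about a tenth of normal exposure. You may already have the strain you need.

That background figure is not well established and changes with medium, so check it directly. Put your probe into sec6-4 cho1Δ, which lacks PS, and grow all three strains in the same dropout medium plus 1 mM ethanolamine. Purify vesicles in parallel. Express mutant and cho1Δ fluorescence per phospholipid as fractions of the parent's, r and b. Exposure is then (r − b) / (1 − b), provided the background is shared and the response is linear.

Repeat with independent preparations, since subtracting inflates uncertainty, and compare the mutant with each control. If the controls separate and your mutant matches cho1Δ, you can say that Pma1 loading persists without detectable exposed PS. If the controls overlap, the assay cannot settle it.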